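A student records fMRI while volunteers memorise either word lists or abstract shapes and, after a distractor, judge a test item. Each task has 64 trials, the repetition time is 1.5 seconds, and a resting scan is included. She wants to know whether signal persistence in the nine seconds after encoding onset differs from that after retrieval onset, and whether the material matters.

1. How can she measure such brief phases?

She should join each phase's nine-second segments in order and apply detrended fluctuation analysis, fitting the same small scales throughout.

2. Would an exponent above the whole-run value show that encoding increases persistence?

No. Splicing usually lifts task exponents to around the level of segmented rest. Evidence across designs is thin, so she should measure that shift herself.

3. Which comparisons are informative?

She should compare spliced phases, tasks and shuffled nine-second rest segments of equal total length. Each region needs its own comparison, since global means can mask substantial effects.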